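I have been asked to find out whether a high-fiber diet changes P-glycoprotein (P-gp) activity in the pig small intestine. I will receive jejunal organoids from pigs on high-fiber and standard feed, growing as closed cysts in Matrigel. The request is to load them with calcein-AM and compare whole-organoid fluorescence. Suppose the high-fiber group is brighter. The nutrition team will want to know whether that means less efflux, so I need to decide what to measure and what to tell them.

I cannot translate brighter into less efflux here. In mice, colon organoids from animals colonized with human gut microbes look brighter than germ-free ones, although colonized colon tissue has more P-gp. That mismatch is not established for pigs, jejunum or diet, but I should not assume my comparison is safe.

First, I need to ask whether the groups could activate the dye differently. Calcein-AM only fluoresces after esterase cleavage, and I have no assurance that loading and hydrolysis match across diets.

Second, I need to consider which way the pump faces. Matrigel cysts are usually apical-in, so P-gp sends dye into a lumen that is part of my image. A harder-working pump need not give me a dimmer cyst.

Third, I will image both diet groups with and without a saturating dose of a selective P-gp inhibitor, at identical settings. I will calculate high-fiber minus standard brightness in each condition. If the gap remains under inhibition, something other than P-gp is contributing. Both groups getting brighter would not, by itself, validate the comparison.

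Fourth, since the team wants function, I will try monolayers made from these organoids and measure rhodamine 123 transport across them. That substrate needs no activation. The quantity to compare between diets is the part of transport that the inhibitor removes.

Is all this sure to give me an answer? No. I can rely on the reasoning that whole-organoid brightness mixes hydrolysis with efflux, and on a gap under full inhibition revealing another contributor. The monolayer assay is only a starting point worth trying, and I may need to adjust it before I see inhibitor-sensitive transport in these cells.

My first report will give the brightness difference, explain that it cannot separate dye activation from pumping, and state that the diet's effect on P-gp activity is unknown.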